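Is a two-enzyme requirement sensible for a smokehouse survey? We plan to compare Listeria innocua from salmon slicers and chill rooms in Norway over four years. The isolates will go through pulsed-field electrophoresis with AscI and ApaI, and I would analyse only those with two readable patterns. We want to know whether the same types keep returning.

Look at what it excludes first. In Austrian dairies, some types that recur for years read well with AscI but not ApaI, probably through a property of the strains, and requiring both understates persistence. Check your fish isolates by tabulating ApaI failures against AscI type and run. Then digest fresh, well-washed plugs of a few failures with each enzyme, next to a control that ApaI cuts. Keep both enzymes if they now work. If the control cuts and your isolates still fail ApaI, begin by keeping them, noting "ApaI non-typeable" and counting recurrence by AscI.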